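A monkey chooses between two juices, and its neurons signal the values on offer and the choice made. I have been reading that clustering such responses tends to recover too few variables, probably in part because correlated ones lie so close that their clusters blend.

My other reading concerned cloned environmental DNA. One circle can hold two unrelated fragments separated by duplicate vector sequences. Assembly software collapses the duplicates, making unrelated genes seem to be neighbours. The two cases share only a logic: whatever the analysis cannot separate, it lists once.

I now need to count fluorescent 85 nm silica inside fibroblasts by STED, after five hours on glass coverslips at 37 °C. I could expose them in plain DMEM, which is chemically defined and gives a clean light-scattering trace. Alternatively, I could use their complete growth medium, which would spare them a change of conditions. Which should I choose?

Either way, I am relying on a boundary being visible around each unit, and lost boundaries mean lost counts. Particles are my variables or vector copies, and segmentation is my clustering or assembly. If they crowd together, I could call these cells poor at uptake when they are nothing of the kind. Longer reads can rescue the DNA afterwards, but reanalysis cannot restore a saturated image, so I must act at exposure.

The analogies cannot choose my medium. That takes a particular fact: without serum, silica that seems well dispersed by scattering and centrifugation can form micrometre-sized agglomerates on lung epithelial cells, too bright for the detectors and too solid to segment. Serum prevents these, probably by making particles less adhesive. Fibroblasts may differ, so I will choose complete medium with 10% serum, add fresh stock to about 50 µg/mL, and examine a trial coverslip. It should show separate spots. If it shows clumps, I will reduce the dose and look again.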